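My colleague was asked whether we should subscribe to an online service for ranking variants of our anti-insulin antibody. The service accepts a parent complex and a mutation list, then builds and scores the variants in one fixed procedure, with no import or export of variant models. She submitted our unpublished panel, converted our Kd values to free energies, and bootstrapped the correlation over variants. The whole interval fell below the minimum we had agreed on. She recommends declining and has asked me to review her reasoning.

Her recommendation stands. The question I ask of any benchmark on modeled complexes is whether it blames one component for the performance of two. If someone builds mutants with a single program, scores them, and declares the energy function useless, the conclusion goes beyond the evidence. The same function might do much better on another builder's structures, and that should be tried before it is abandoned.

Here, however, the product is one fixed procedure. We cannot give it different variant models or take its models elsewhere. She tested the builder and score together, and together is the only way we could buy or use them. Finding out which half is responsible would not alter the purchase, so there is no reason to request a Rosetta rebuild.

The rest is routine and sound. She compared predictions with ΔG = RT ln Kd, used measurements the vendor had not seen, and judged the uncertainty against a requirement set in advance. We should record that the service ranks this antibody's variants too poorly for our needs and decline the subscription.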